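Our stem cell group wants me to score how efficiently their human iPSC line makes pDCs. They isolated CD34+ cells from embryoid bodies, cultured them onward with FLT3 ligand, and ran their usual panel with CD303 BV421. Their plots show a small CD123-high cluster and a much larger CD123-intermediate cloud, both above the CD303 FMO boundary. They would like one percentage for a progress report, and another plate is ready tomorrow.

Most of the supposed positives are only CD123-intermediate. Such cells can trap antibody, probably through CD64, despite conventional blocking, and an FMO cannot expose that. The evidence comes from cord blood, so I must check these cells myself.

Alongside their usual stain, I'll combine human IgG and TruStain FcX, 2.5 µL each in 50 µL total, for 15 minutes at room temperature, then stain without washing. If intermediate staining disappears while CD123-high staining holds, the cloud is CD303-negative. My percentage will come from CD123-high cells that stay positive.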